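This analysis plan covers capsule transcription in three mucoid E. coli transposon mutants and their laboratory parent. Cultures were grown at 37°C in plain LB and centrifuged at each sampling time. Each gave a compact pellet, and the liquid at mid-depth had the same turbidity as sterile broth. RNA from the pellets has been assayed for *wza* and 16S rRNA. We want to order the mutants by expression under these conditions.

Pellet RNA can misrepresent a culture when anchored colanic acid keeps cells in suspension, so that they leave with the discarded liquid. That can happen even in strains with only slightly mucoid colonies. Here, every supernatant was as clear as sterile medium, which shows that the harvest recovered the cells.

The standard analysis will go ahead. For each sample, we will subtract the 16S Ct from the *wza* Ct, then subtract the parent's corresponding difference to obtain ΔΔCt. Mutants will be ordered by 2^(−ΔΔCt) at each sampling time.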